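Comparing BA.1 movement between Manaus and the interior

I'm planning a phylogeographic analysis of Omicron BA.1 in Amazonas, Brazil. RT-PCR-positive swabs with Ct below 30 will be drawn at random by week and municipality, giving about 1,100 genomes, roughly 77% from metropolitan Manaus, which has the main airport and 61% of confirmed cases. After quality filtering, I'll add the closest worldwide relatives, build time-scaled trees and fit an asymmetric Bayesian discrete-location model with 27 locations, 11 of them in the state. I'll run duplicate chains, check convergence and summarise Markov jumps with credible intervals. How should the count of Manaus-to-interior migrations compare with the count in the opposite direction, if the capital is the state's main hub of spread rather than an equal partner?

Let's draw what a hub would leave on the tree. We'd have a large, diverse Manaus trunk with many small interior clusters nested inside it, each contributing an outward jump. Equal partners would instead show comparable numbers of Manaus clusters nested within interior diversity.

Could our sampling manufacture the first picture? Discrete-location models do favour heavily sampled places as ancestors. We have about 850 metropolitan genomes and 250 others, where proportional sampling would give about 670 and 430. That is roughly twofold overrepresentation per confirmed case, and somewhat more per infection if interior testing is poorer. It could inflate the ratio or create a slight imbalance. But Manaus really has most of the confirmed cases, and 250 interior genomes drawn across weeks and municipalities should reveal substantial interior source lineages. Turning equal exchange into overwhelming outward flow would probably take more severe distortion. Thin interior sampling also misses outward introductions, and our worldwide relatives help separate direct imports from spread through Manaus.

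Now we follow the swabs. Longer journeys in warm transport medium can degrade RNA, so the Ct cutoff and quality filter may preferentially remove interior samples. Primer dropout can also blank informative sites in an already low-diversity lineage. These mainly reduce numbers and resolution, and should widen our intervals without reversing the direction. We can check retention by municipality.

So if the capital is the main hub, we should see Manaus-to-interior jumps clearly outnumbering the reverse, plausibly severalfold or more as a rough expectation. We should sum jumps in each direction within each posterior sample and expect the credible interval for their ratio to lie above one. The design is suitable for that comparison. A rerun with Manaus thinned to about 400 genomes, matching its case share, may shrink the ratio but should preserve the direction.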